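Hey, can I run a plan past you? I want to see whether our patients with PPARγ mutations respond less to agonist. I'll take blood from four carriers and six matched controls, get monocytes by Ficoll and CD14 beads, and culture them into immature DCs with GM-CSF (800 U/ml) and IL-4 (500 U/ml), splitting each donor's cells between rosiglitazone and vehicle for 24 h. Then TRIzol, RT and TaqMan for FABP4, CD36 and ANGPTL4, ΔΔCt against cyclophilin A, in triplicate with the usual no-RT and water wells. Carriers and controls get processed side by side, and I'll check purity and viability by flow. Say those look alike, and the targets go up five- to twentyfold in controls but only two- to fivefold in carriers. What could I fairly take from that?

You could fairly conclude that the carriers' cells have a blunted, though not absent, response to rosiglitazone, consistent with impaired PPARγ signalling. Each donor has their own vehicle baseline, the preparations are comparable, and three established targets agree.

I did wonder about rosiglitazone shifting cyclophilin A, but a shift shared by both groups cancels out of the comparison. To create your gap, it would have to move roughly two and a half to four times as far in one group, which is implausible for this housekeeping gene in equally healthy cells and would show in your raw Cts. Plot each donor's response and compare ΔΔCt values, using four versus six as your sample sizes.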